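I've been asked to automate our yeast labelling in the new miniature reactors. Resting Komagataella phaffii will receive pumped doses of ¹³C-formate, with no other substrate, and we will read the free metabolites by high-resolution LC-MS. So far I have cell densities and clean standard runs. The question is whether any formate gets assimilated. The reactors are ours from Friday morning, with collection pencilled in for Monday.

Monday bothers me. A pump can keep formate available, but it cannot keep cells assimilating it. They gain only one NADH per formate and probably starve over a weekend. Unlabelled carbon from their own biomass would then wash the label out of the free pools. By 72 hours I should expect most of those pools to be past their peak, with methionine a possible exception. Better mass resolution won't recover label that has left.

I'll move the main harvest to Saturday, about 24 hours in, and run matching reactors on ordinary formate. Someone must be here to quench in cold methanol and extract.

I also need residual formate before each dose, say every eight hours. The fall since just after the previous dose, divided by hours and cell density, gives specific consumption. A sharp slowdown means we collect immediately.

Support for the one-day mark is sparse, so I won't call it an optimum. I'll add a two-hour sample for entry points and keep a little suspension until Monday to see how much label we lose.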